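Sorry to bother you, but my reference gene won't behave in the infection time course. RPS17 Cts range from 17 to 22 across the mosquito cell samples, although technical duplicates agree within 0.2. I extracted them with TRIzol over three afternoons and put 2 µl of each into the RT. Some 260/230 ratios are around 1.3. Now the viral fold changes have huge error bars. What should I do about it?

The likeliest cause is unequal RNA input, because 2 µl from each extraction can contain very different amounts. Five cycles is roughly a 30-fold spread, and your tight duplicates suggest the qPCR itself is fine. The low 260/230 ratios may also reflect guanidine or phenol carryover, which can inhibit the RT.

Quantify the RNA, ideally with a fluorescent assay, treat with DNase, and repeat all the RTs together with one master mix and equal input, say 500 ng. First, test a tenfold RNA dilution from a few of the worst samples alongside undiluted RNA. It should come up about 3.3 cycles later. A much smaller shift means inhibition, so use a cleanup column, or reprecipitate and wash twice with 75% ethanol.

Also plot your existing Cts against RNA concentration, extraction afternoon and time point. If one afternoon stands out, check those samples for degradation. If RPS17 still rises in late infected samples at equal input while time-matched mocks stay steady, infection is probably affecting it. In that case, test RPL32 and actin and use the geometric mean of the most stable pair, or report viral copies per microgram of RNA from a standard curve.

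Aim for reference Cts within about a cycle or so, then recalculate, doing the statistics on delta Ct values rather than fold changes.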